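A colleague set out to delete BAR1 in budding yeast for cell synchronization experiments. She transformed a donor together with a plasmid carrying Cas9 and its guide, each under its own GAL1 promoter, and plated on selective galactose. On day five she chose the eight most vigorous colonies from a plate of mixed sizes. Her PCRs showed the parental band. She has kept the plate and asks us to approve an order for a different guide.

Plates like hers can arise when the two GAL1 copies recombine within the plasmid. The likely product retains the selectable marker but lacks part of the editing machinery, so its host grows quickly and usually remains unedited. Cells that keep the complete plasmid are delayed by making nuclease and repairing breaks. Choosing for vigor therefore enriched for failures, even though losing BAR1 should not itself slow growth. Her PCRs say little about the guide.

The order should wait. She should return to the saved plate, mark eight to twelve small, uncrowded colonies, and record their sizes before restreaking. She should test them with primers lying beyond both donor arms and sequence only those with a clean deletion band. Comparing their edited fraction with that of her large colonies will show how much size matters for this construct.

Once a deletion is confirmed, she should cure the plasmid and grow the clone beside its parent. Slowness that persists would point to something else, such as a petite mutation.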